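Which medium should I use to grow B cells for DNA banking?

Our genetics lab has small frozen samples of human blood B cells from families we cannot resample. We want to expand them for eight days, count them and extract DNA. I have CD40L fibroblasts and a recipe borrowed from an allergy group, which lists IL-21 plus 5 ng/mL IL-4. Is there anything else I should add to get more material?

Best answer: You will probably gain most by removing the IL-4. Allergy labs need it for IgE switching, which does nothing for your DNA yield. Despite its reputation as a survival factor, it can leave fewer living cells in CD40L and IL-21 cultures, particularly on strongly expressing feeders. Cutting back to 1 ng/mL may still hurt.

Use IL-21 by itself at around 10 ng/mL, and make sure your fibroblasts weren't engineered to secrete IL-4. Donor differences are poorly understood, so compare both recipes by live count on spare cells before thawing the family samples.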